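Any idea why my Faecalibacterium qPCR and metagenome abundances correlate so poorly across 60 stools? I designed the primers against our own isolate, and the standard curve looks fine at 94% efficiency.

I suspect your primers see only part of the genus. Faecalibacterium is diverse, the former F. prausnitzii now spans several species, and people carry different mixtures. Your 94% efficiency shows that the assay amplifies your standard well, but says nothing about those relatives. Align the primers against a broad set of Faecalibacterium genomes, looking especially for mismatches near the 3' ends.

The other strong candidate is units. Metagenomes give proportions, whereas copies per gram also vary with bacterial load and water content. Run a total bacterial 16S qPCR on the same extracts and compare the ratio using Spearman correlation.

The quickest test is to plot qPCR against your isolate's species alone, then against the whole genus, on log axes. Use a recent database, since older ones lump these species together. If only the first plot looks good, primer coverage is your answer. If the scatter tightens after 16S normalisation, it was units.

Should neither help, rerun ten discordant samples diluted tenfold. Expect a shift of about 3.5 cycles, with much less indicating inhibition, in which case use diluted DNA throughout. If the methods used different extracts, repeat the qPCR on the sequenced DNA.

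For genus totals, switch to a published assay validated across the current species. Your present one may still be useful for your isolate's species.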